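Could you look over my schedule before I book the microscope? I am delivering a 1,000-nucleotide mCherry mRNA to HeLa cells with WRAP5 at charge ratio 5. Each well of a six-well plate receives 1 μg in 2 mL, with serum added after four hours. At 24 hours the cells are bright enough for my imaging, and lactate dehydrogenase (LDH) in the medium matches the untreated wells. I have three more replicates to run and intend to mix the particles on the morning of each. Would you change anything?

Your dose is 1 μg in 2 mL, which HeLa cells tolerate even when the particles are fresh, as your LDH readings confirm. Particle age matters at doses that damage membranes, around twice yours. There, keeping the assembled particles at 4 °C for about a month can make them gentler while preserving useful expression. You have no damage to remove and already have enough signal, so waiting would gain you nothing. Mix on the morning of each replicate as planned, keep your untreated and fully lysed controls, and book the microscope.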